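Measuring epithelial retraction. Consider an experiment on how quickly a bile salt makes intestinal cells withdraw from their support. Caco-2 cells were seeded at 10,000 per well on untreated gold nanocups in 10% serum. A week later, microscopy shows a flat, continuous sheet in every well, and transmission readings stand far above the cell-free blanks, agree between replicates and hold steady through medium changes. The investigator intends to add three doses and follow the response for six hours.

The experiment can proceed on the existing plate. Untreated gold causes trouble when too little cell material lies within the shallow sensing zone, as often happens during the first days after Caco-2 cells are seeded lightly with only serum to aid attachment. For recordings of that period, a film of polyethyleneimine applied at 100 µg/mL and an inoculum of 20,000 cells usually strengthen and steady the signal. The gain is not consistent across laboratories and should be verified against untreated wells.

In this example, however, the cells already form an attached sheet and give a strong, stable reading. There is no shortage of material at the surface, and starting again with a coating would solve nothing.

Record a pretreatment baseline, then add bile salt or vehicle to both cell-containing and cell-free wells. Subtract the matching blank in every frame, because the additive may itself change refractive index. Express amplitude and covered area relative to each well's starting value, and confirm retraction by microscopy. Claims about tight junctions require a separate assay.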